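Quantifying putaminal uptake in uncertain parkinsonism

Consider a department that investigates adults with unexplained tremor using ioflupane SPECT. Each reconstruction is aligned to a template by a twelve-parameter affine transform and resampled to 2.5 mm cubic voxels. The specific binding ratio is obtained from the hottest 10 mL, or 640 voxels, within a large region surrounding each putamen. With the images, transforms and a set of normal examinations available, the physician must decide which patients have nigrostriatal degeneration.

Scale the voxel count for each patient to N = round(640 × DET^0.6), where DET is the absolute determinant of the native-to-template affine transform, expressed in millimeters. Registration multiplies all volumes by DET, which varies inversely with head volume. Because the striatum grows only as intracranial volume^0.4, its registered volume varies as DET^0.6. A constant 640 voxels thus captures only the most intense center in a small-headed patient, overstating binding and potentially masking degeneration. Scaling removes much of this bias. Interpret the resulting ratios against normal limits recalculated in the same way.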